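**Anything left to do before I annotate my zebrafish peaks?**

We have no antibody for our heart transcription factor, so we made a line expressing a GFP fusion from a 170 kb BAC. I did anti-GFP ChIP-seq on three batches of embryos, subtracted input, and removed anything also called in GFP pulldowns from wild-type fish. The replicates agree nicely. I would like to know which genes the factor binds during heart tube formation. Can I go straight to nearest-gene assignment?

**Best answer**

First take out all peaks in the stretch of genome that your BAC was cloned from.

Wherever the construct landed, its reads align back to that stretch, flanking genes included. If the extra DNA multiplies coverage by c, subtraction leaves c × (ChIP − input), so slight background differences can become peaks. Your wild-type fish lack those copies and cannot be trusted to cancel them. All three batches carry the BAC, so false calls will replicate too. In a short list, they can be a sizeable share.

1. Get the complete clone coordinates in your assembly. Failing that, align its end sequences, or look for a plateau in transgenic input relative to wild-type input.
2. Count the surviving peaks inside. An even spread predicts N × L/G, for N total peaks, clone length L and mappable genome size G. Since real sites cluster, also count in the 170 kb on either side.
3. Move every peak inside the clone to a separate file, whatever its score.
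4. Discover the motif using only the other peaks.
5. Bring a peak back only on independent evidence, such as a strong motif match close to a distinct summit. Scan random peak-sized windows within the clone too, because a match means little if many of them have one. Unsupported peaks stay unresolved, even at your factor's own promoter.
6. Confirm that no cluster bounded by the clone's ends remains, and that the excluded peaks are poorer in motifs than the rest.
7. Now assign genes, and report the coordinates along with what you removed and restored.

If density and motif frequency in the interval were ordinary to begin with, a flag may be enough. Exclusion can cost you real sites without motifs. The evidence for this problem is thin, and copy number is its likely but unproven cause. Comparing ChIP/input ratios between genotypes should cancel c and is preferable, but repeat step 2 to see whether it did.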